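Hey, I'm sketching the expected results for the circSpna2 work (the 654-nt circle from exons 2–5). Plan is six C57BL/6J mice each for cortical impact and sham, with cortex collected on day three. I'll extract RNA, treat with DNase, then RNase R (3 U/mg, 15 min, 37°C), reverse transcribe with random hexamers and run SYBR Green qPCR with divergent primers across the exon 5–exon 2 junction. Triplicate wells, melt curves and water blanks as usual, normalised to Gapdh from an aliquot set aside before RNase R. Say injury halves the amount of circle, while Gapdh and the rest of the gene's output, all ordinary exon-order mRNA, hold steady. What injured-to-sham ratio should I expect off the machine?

The measured ratio depends on whether the primers see only the circle and whether processing affects both groups equally.

Surviving linear RNA is one possible concern. The stated 3 U/mg of RNase R is a thousandfold below the usual 3 U/µg, so the unit is worth checking. However, ordinary exon-order mRNA has no exon 5–exon 2 junction and gives no exponential product with divergent primers. Even poor digestion should therefore leave the ratio intact. Template switching during reverse transcription can create false junctions, but it would have to rival the real circle signal to matter, which is unlikely for a reasonably expressed circle.

Reverse transcriptase can also travel around a 654-nt circle more than once, inflating the junction count. That factor should be the same in injured and sham samples, so it cancels, as does any consistent loss during digestion. Gapdh is stable by assumption and is correctly measured in the undigested aliquot.

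The expected injured-to-sham ratio is about 0.5. With amplification efficiency near 100%, the normalised circle Ct will be about one cycle later in injured cortex, giving a ΔΔCt of about +1.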